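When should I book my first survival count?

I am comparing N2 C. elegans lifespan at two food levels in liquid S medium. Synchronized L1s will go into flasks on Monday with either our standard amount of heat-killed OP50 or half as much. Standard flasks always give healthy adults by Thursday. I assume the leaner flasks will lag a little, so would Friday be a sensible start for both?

Best answer: The leaner flasks may contain no adults on Friday, or the Friday after. Heat-killed E. coli can support growth with so little margin that halving it sends larvae into dauer arrest, probably because heating destroys essential nutrients. Live food can tolerate roughly thirtyfold dilution, which makes it a poor guide. Your Thursday adults show only that the standard ration meets the minimum.

Raise everyone on that ration, confirm adulthood, then wash the worms and split them between full and half food.

If you need restriction from L1, first try your batch at 200, 100, 75, 50 and 25 percent, alongside matched live-food cultures. Hold heating, storage and worm density constant. Record the adult fraction daily for a week, and confirm suspected dauers by survival in 1 percent SDS. Book your counts only once you have rations at which nearly all larvae mature, since a few escapers make a biased cohort.

Evidence for the twofold threshold is thin, and this pilot will show where yours lies.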